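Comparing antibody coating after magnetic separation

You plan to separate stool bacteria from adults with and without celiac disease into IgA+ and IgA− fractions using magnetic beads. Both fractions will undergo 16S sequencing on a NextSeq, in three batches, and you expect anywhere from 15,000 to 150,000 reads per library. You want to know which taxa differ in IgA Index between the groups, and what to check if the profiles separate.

Check first whether the profiles follow the ratio of raw reads between each sample's two fractions. In young children's stool, flow-sorted and analyzed by V4 MiSeq sequencing and DADA2, the overall index profile varies with this ratio even after equal rarefaction, although depth itself may not be responsible. That is a reason to look for the pattern in your bead-separated samples before trusting rarefaction alone.

1. From the raw counts, save rel_depth = log2(IgA+ reads / IgA− reads). Plot it by diagnosis and batch. If the diagnoses barely overlap, report their comparison as confounded.

2. Rarefy, say to 5,000 reads. Add 0.0000001 to each taxon's relative abundance in the two fractions, giving pos and neg. Compute index = −(log pos − log neg) / (log pos + log neg). Remove taxa missing from 75% or more of the samples in any batch.

3. Test rel_depth and batch by PERMANOVA on Euclidean distances between profiles. Do not rely on ComBat or percentile normalization to erase a batch difference.

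4. For each taxon, fit index ~ diagnosis + rel_depth + batch + site + age + sex, controlling the false discovery rate. Repeat without rel_depth, because the adjustment has not been shown to improve accuracy and could remove real coating differences.

5. Bootstrap the hits and check that they point the same way in every batch.

6. If a finding hinges on the adjustment, thin one fraction of some deep, balanced pairs to your observed ratios, staying above the rarefaction depth, and rerun from denoising. If the index moves more than it does on repeated rarefaction, see whether equalizing reads before denoising removes the shift. Otherwise, inspect batch, biomass, blanks and IgA+ percentage before trusting the adjustment.

Report both fits, and mark every taxon whose result depends on the depth term.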